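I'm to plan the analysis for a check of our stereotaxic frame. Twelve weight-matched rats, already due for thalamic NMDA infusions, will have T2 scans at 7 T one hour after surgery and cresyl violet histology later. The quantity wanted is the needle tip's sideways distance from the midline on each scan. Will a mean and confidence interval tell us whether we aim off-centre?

Differences in head size would be the obvious concern, but these rats are matched.

Both methods show tissue reactions as well as damage, which can mislead whenever a lesion's border supplies the measurement. One-hour brightness can separate successful infusions from failures and vehicle while overstating the lesion about fivefold. Low-power cresyl violet tracing can miss half of what NeuN shows, and more after months. Labs' results are mixed, so anyone reporting volumes should check that locally.

My measurement, however, is the position of the dark needle track's tip. The surrounding brightness could be twice or ten times the eventual lesion without changing that coordinate, and the stain never enters the calculation.

The usual analysis will do. I'll record one signed distance per rat, calculate the mean and 95% confidence interval, and see whether the interval excludes zero.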